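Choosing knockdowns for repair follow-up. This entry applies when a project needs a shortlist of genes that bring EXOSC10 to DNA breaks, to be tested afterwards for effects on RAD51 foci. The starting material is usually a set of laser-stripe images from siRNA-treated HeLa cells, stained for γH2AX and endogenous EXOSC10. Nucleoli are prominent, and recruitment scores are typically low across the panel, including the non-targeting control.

1. Repeat the imaging before ranking genes. Nucleolar EXOSC10 outshines real stripes, so low control scores leave little room to detect a loss.
2. After overnight sensitization with 10 µM BrdU, give every siRNA condition 40 nM actinomycin D for one hour before 365 nm irradiation. This is the essential step, because inhibiting RNA polymerase I frees EXOSC10 into the nucleoplasm.
3. Avoid escalating the dose. Inhibiting polymerase II impairs recruitment and could obscure differences between knockdowns.
4. Verify equivalent release in unirradiated cells for each siRNA, since poor release could masquerade as a hit.
5. Run drug-only and laser-only controls. The first reveals background γH2AX, and the second checks a gain in visibility that has only qualitative support.
6. Fix at 30 minutes and calculate the percentage of γH2AX stripes carrying EXOSC10. Rank genes against the non-targeting control using 20–30 cells per preparation over three experiments, so that one session cannot decide the shortlist.
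7. Leave actinomycin D out of the RAD51 follow-up, because intercalation and nucleolar stress could confound repair readouts.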